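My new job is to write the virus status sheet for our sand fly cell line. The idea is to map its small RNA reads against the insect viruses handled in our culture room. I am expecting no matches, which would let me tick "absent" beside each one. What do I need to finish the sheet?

Viral reads arise when cells process viral RNA into short pieces, so I would be measuring the cells' response. In mosquito Mos55 cells, a stock can be RT-PCR-positive for densovirus with no such reads, while another stock has plenty. That is reason to check my sand fly cells directly.

I will run RT-PCR on two regions per virus, with a host gene, a known positive, and no-template and no-reverse-transcriptase controls. Entries stay "undetermined" until then. Controlled negatives will become "not detected," and I will mark confirmed positives "infected" regardless of the mapping.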